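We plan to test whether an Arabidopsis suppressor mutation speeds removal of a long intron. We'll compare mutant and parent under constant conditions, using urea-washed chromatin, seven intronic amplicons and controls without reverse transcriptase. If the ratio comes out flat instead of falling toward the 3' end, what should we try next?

Most people would suspect genomic DNA, but your controls already cover that. I'd ask whether each measurement encloses more than its intended target, since the extra material can mask a large difference. Standard compartments of the fly brain obscure male-enlarged regions because their borders take in other tissue too.

Your extra material may be excised lariats. If retained and slowly degraded, they add 3' signal that levels the nascent gradient, so faster splicing resembles altered initiation. That's inferred from one plant gene, and unlikely in typical long mammalian introns.

Try tiling total RNA, saving tissue from the same harvest. Check the parent's calibrated profile before any ratios. If it drops toward the 3' end, degradation is quicker than elongation, and a rising mutant/parent total RNA ratio indicates slower splicing. If it climbs, that rise supports faster splicing. Then fit both datasets with a lariat term and a retained fraction.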